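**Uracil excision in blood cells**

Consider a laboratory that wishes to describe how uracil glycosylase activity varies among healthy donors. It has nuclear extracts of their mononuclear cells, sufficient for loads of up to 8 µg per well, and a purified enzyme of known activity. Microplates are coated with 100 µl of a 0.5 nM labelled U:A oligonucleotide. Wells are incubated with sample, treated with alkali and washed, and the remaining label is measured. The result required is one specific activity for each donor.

A nuclear extract supplies DNA-binding proteins along with its glycosylases, and a coated well offers them very little DNA. Unless other DNA is present, excision tends to be slight at low loads and to diminish above about 0.5 µg, probably because the substrate becomes covered. Using more extract is therefore counterproductive. Purified standards give no warning, and neither moderate salt nor blocking protein is a dependable remedy. The first step below matters most.

1. Add competitor DNA to all reactions, standards included. For these plates, start with 1 µg/ml herring sperm DNA in buffer containing 100 mM NaCl.

2. If the coating or other conditions change, vary the competitor at the top extract load. Keep the lowest concentration that gives the greatest cleavage without shifting the standards.

3. Verify that the substrate stays accessible. Incubate spare wells with extract, add excess purified glycosylase, and then apply alkali. Cleavage below that of enzyme-treated wells with no extract suggests masking.

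4. Fit the retained signal y of the standards to y = A·exp(−Bx) + C, where x is activity, A is the removable signal, B is the decay constant and C is the plateau. Calculate each unknown from x = −ln[(y − C)/A]/B. Avoid readings close to C.

5. Assay several loads, such as 1, 2, 4 and 8 µg, and report activity per microgram from the range where it is constant. If it drops as load rises, return to step 3. If activity is proportional but small, consider a U:G substrate, which is processed roughly five times faster.

6. Establish specificity. A lesion-free oligonucleotide should survive intact, and uracil glycosylase inhibitor should abolish most activity where UNG predominates.

The evidence for the 0.5 µg threshold is narrow, and the interfering proteins are unidentified. More substrate, or DNA carried over during extraction, may raise the threshold. Steps 3 and 5 show how a particular preparation behaves.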